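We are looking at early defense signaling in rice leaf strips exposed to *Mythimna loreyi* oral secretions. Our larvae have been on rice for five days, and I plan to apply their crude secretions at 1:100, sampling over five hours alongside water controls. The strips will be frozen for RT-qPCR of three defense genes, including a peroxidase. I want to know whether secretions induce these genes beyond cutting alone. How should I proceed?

Use the crude secretions as you planned. They cause trouble when H2O2 from leaf strips is measured with luminol, because they suppress the light and can conceal the burst. That assay calls for dialysis. You are measuring transcripts in purified RNA, so there is no luminol reaction to suppress, and crude material works for gene expression. Dialyzing could also cost you small elicitors, such as fatty acid conjugates and short peptides.

1. Collect regurgitant from late-instar larvae onto ice and pool it so that every replicate receives the same material.
2. Pellet debris at 14,000 × g for 10 minutes at 4°C. Keep the supernatant in single-use portions at −80°C.
3. Cut uniform strips from leaves of the same age and rest them on water overnight to let the wound response subside. Use separate plants for biological replicates.
4. Add 10 µL of secretions per 1 mL of final volume. Give the controls an equal amount of water and handle them identically.
5. Harvest separate sets just before treatment and at about one, three and five hours. Blot them quickly and freeze them in liquid nitrogen.
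6. Extract RNA, remove genomic DNA, check quality and reverse-transcribe equal amounts.
7. Run qPCR with primers of known efficiency, including controls without template and without reverse transcriptase. Confirm that your reference genes stay stable under treatment.
8. Subtract the reference Ct from the target Ct to obtain ΔCt. Subtract the mean ΔCt of the time-matched water controls to obtain ΔΔCt. With efficiencies near 100%, fold change is 2^(−ΔΔCt).

The time-matched controls matter most, because cutting and time of day both affect defense genes. Do your statistics on the ΔCt values, and interpret a reproducible increase in expression over those controls as induction by the secretions.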